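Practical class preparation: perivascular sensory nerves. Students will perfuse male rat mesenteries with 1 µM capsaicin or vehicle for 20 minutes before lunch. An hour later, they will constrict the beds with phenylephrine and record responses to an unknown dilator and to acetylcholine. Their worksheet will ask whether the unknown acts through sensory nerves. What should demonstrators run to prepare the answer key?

A hasty key would accept normal acetylcholine relaxation as proof of unharmed endothelium. By then, capsaicin-released CGRP has nearly abolished acetylcholine-evoked nitric oxide (NO), and a prostanoid compensates.

1. Test capsaicin and vehicle beds at the students' time point, so that they are comparable.
2. Perfuse 10 µM indomethacin for 15 minutes and maintain it, to remove the prostanoid.
3. Contract with 70 mM KCl, replacing equimolar sodium, to exclude hyperpolarization.
4. Give 100 nM acetylcholine for one minute to measure NO-dependent relaxation.
5. If this falls, accept only "capsaicin-sensitive" until a capsaicin-free experiment confirms nerve involvement.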